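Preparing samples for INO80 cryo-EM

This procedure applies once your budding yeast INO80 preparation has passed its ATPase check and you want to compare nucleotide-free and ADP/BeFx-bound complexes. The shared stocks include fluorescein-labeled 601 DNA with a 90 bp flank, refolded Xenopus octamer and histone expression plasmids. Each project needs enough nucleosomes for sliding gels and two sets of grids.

1. Make fresh octamer with yeast H2A, H2B and H3. The frog stock slows this enzyme dozens of times over and masks its nucleotide-driven rearrangement.
2. Complete it with Xenopus H4, which is easier to produce and barely alters the rate.
3. Time both octamers on the same DNA at 10°C, with 40 nM enzyme and 10 nM nucleosomes. Compare absolute speeds, because both will pass a flank-length test.
4. Freeze both conditions with the new octamer, because unchanged maps on frog histones cannot establish what ATP binding does in general.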